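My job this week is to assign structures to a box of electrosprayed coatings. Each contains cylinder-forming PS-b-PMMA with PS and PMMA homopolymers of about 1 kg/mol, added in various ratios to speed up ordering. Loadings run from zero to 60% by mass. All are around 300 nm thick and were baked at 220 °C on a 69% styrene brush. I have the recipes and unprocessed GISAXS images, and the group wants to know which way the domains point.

I should start from lying cylinders and mostly standing lamellae for the heavily loaded coatings. Neat-copolymer rules suggest the opposite, but short chains probably seek the substrate. Flat cylinders put PS homopolymer against a brush that likes it, whereas flat lamellae would shut out too much PMMA homopolymer. Faster ordering alone does not make anything vertical.

I will calculate total PS as (1 − h)f + hs, with h the homopolymer mass fraction and f and s the PS fractions of diblock and additive. Lamellae become likely below roughly 0.46–0.60, depending on the additive ratio. I expect poor, random order below h = 0.2 and the best order around 0.5–0.6, although PMMA-only additions can disorder just above 0.5.

Next I will trace the primary peak q* from low loading. A dominant in-plane reflection near 0.87q* supports lying cylinders, while integer orders without a ring support standing lamellae. These expectations rest on a narrow range of conditions, so I will request cross-sections before finalizing the labels.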